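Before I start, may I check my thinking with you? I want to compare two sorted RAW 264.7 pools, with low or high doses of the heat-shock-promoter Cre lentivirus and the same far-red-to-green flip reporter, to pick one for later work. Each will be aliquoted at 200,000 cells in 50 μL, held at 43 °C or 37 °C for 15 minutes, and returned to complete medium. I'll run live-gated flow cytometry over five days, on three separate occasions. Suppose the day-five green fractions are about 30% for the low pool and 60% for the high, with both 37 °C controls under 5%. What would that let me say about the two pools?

Green marks cells that have recombined the reporter, along with their descendants, so the day-five fraction reflects switching plus any difference in subsequent growth. I do wonder whether the heat could leave survivors growing slowly. But 15 minutes at 43 °C is a brief pulse, from which I'd expect most survivors to recover within a day or two. Both pools get the same treatment, and a general slowdown would reduce cell numbers without changing the green proportion. To create a twofold gap, it would have to favour green over non-green cells quite differently in the two pools, and there is little reason to expect that.

With both unheated controls under 5%, leakage can't explain a 30-point difference either. Subtracting it leaves roughly 25 to 30 points of induction in the low pool and 55 to 60 in the high.

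If that holds across your three occasions, you can say that both pools are heat-inducible with low background, and that the high-dose pool gives about twice the switched fraction under these conditions. I'd take the high-dose pool forward.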